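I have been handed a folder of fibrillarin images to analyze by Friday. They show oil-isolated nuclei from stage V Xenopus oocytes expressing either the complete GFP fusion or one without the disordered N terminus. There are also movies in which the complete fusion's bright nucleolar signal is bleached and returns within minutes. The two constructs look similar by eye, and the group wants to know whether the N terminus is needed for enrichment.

Oocyte images report whether fresh protein can join nucleoli that are already there. That would worry me for something like dyskerin, which fails to accumulate, probably because its sites stay occupied, and is better examined in embryos. But this full-length fibrillarin is concentrated in nucleoli and recovers after bleaching. It exchanges readily, so I can use the folder as it stands.

I will take unbleached, unsaturated frames, subtract background, and divide each nucleolar intensity by that of the surrounding nucleoplasm. The oil has kept the soluble pool in place, so the denominator is valid. Then I will average by oocyte and compare the constructs at similar expression levels, giving an interval for the difference. I should also read the plasmid map to confirm that the deletion leaves the partner-binding sites alone.

If both ratios are similar and well above one, I will report that the N terminus is dispensable for enrichment in these cells. I will add that endogenous fibrillarin is present and could conceal a contribution from that region.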